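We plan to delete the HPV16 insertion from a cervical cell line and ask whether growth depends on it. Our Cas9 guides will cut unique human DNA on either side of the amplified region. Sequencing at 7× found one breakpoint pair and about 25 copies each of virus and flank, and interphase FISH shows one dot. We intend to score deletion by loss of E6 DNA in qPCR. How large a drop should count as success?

You cannot set that threshold until you know what share of the virus lies between your guides. Repeated virus-host units amplify their junctions, making them easy to find. A separate head-to-tail viral array has only two host junctions and can go unseen at 7×. One dot and similar copy estimates do not exclude it. A perfect deletion could therefore leave E6 DNA behind, and continued growth could mislead you.

1. Collect all material from the passage you will edit, because copy numbers drift. Recalculate total copies as ploidy × viral depth / baseline host depth. Repeat for the flank and subtract its unamplified alleles.

2. Hybridize a viral probe to two Southern digests. Use an enzyme with no viral site to look for episomes, and one with a single site to distinguish repeats. Tandem genomes and episomes yield 7.9 kb fragments, whereas alternating units yield junction fragments predictable from your map. Calculate f as junction signal divided by all viral signal. This value matters most for your threshold.

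3. Comb the DNA, counterstain it, and perform fiber-FISH with contrasting viral and flanking probes. Classify every virus-positive molecule until you have about a hundred, whether or not it carries flank.

4. Count the viral spots in alternating stretches. Convert continuous stretches using your calibration, usually 2 kb/µm, and divide by 7.9 kb. Use the highest counts because molecules break, remembering that long arrays may come from few cells. Do not substitute the percentage of fibers for f.

5. Check that the alternating count, f × total, and flanking amplification roughly agree.

6. Compare fusion RNA with total E6/E7 RNA to see whether your target explains expression.

Expect a fractional DNA loss of roughly f × the fraction of cells deleted, before growth differences alter the mixture. Fibers alone will not locate a virus-only array, which might also lie between your cuts, so confirm editing by PCR across the new deletion junction.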